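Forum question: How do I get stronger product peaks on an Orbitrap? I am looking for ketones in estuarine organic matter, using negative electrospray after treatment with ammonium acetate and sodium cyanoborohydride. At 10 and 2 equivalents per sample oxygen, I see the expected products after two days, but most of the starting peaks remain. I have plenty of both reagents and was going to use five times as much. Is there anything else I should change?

Best answer: The amine yield from natural organic matter can rise with reagent dose and then drop again. Your planned increase could cost about half the nitrogen-containing signal. The decline also shows in extracted nitrogen, so you should expect it whichever mass analyzer you use. Nobody knows why it happens, and it has not been checked widely.

Find your own maximum first. Prepare replicates at your present dose, one fifth of it and five times it, plus controls without reagents. Keep the time at 48 hours, and acidify in a hood because hydrogen cyanide can form. For each extract, divide the intensity of nitrogen-containing formulas by the total assigned intensity, and measure nitrogen independently. Use the dose that maximizes both, after confirming that your resolution separates the products from neighboring peaks.

If you still need more product, leave that dose stirring for a week. Conversion may go from roughly a third to a half, but you will recover less carbon and find only modestly more ions. Starting peaks will persist anyway, since some belong to isomers with no ketone.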